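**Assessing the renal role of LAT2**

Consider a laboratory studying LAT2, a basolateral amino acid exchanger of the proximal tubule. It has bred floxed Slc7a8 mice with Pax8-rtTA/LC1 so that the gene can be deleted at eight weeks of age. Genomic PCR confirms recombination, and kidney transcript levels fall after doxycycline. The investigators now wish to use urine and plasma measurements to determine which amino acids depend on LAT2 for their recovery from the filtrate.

Function declines only as the protein disappears. Because tubular cells are seldom replaced, a stable transporter may persist weeks beyond its mRNA. Two weeks into induction, the transcript can be almost absent while only about a third of the cortical protein has gone. Testing as soon as the drug has washed out therefore risks underestimating the phenotype, and about five weeks is a safer starting point.

Knockouts and littermate controls drink 2 mg/mL doxycycline in 2% sucrose during days 0–10, with a second course during days 28–30. By day 28, both genotypes are allocated to isocaloric diets of 18% or 40% casein. All groups must be induced at the same age so that age is not confounded with diet. During days 32–34, the animals become accustomed to metabolic cages and to a 16-hour feeding window beginning at lights-off. Urine is collected during days 35–36, after which plasma and kidneys are taken. A later session is reserved in case depletion is slow.

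Protein loss is verified in pilot animals at around two, four and five weeks, and again in the experimental cohort. Membrane fractions of cortex and medulla are immunoblotted separately, since a mixed lysate can disguise persistence in cortex, the main site of amino acid reabsorption. For each region:

Depletion = 1 − (normalized knockout signal ÷ normalized control signal)

The goal is about 0.9 in cortex. Co-staining with B0AT1 shows whether residual protein lies in proximal tubules.

The protein-rich diet is needed because reserve transport capacity can conceal even a well-depleted knockout. Loading may turn a slight leak into a pronounced one without altering plasma concentrations. The entire urinary panel is measured, as losses can extend to substrates of cooperating transporters.

This timetable rests on sparse evidence from LAT4. Neither the minimum wait nor the separate value of the booster is known, and a protein that clears quickly in the pilot can be studied earlier.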